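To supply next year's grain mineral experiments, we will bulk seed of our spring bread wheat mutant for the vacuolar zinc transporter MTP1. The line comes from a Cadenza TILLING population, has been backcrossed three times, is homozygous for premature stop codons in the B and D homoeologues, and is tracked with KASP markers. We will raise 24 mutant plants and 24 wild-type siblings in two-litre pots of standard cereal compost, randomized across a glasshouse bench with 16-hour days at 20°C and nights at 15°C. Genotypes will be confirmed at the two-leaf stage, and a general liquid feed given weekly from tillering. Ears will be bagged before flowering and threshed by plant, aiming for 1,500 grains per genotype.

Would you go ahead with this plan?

The yield target looks comfortable. It asks for about 63 grains per plant, which two decent ears should supply, and Cadenza in two-litre pots under these conditions will normally produce several. Even a halving of seed set from bagging or the mutations would probably leave enough.

I considered whether impaired vacuolar zinc storage might make the plants sick. That would be a real concern under high zinc, but standard compost and a general feed should supply only modest amounts, and the A homoeologue presumably remains functional. I see little reason to alter the nutrition, particularly as doing so could change the reserves in the seed.

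My main question was whether anything in this generation could later pass for an MTP1 effect. Bench position could influence grain size and mineral content, but the genotypes are randomized and raised together. Outcrossing or a mislabelled plant could blur the comparison, but KASP confirmation, bagging and threshing by plant deal with both. Mutant mothers may load their grain with different amounts of zinc, although that would be a consequence of the genotype, and seed reserves contribute very little to the grain harvested from the next generation.

Background mutations are the alternative I can least fully dismiss, since three backcrosses leave some behind, especially near the selected loci. Wild-type siblings are the appropriate comparator for the unlinked ones, and keeping each plant's seed separate preserves the chance to see whether a phenotype is consistent across families. Linked mutations may limit how firmly next year's results can be attributed to MTP1, just as the remaining A copy may weaken the phenotype. Neither is made worse by multiplying the seed, and neither would be resolved by growing these plants differently.

I would go ahead with the plan unchanged.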